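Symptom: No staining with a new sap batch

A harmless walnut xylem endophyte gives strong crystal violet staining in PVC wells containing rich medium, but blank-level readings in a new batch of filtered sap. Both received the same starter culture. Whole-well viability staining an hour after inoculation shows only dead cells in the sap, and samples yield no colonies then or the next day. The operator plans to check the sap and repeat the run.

Likely cause: The inoculum is dying in this sap, so checking the liquid is the right response.

When cells remain healthy in sap but leave little biofilm on plastic, the absence of a cellulose-like wall is a reasonable suspect, and coated glass is worth comparing with bare glass. Here the cells are dead within an hour. A better attachment surface would not address that loss.

Remedy: Follow the usual checks for a medium that fails to support survival.

1. Measure the sap's pH and review its collection and storage. Look for disinfectant, detergent or preservative carried over from tools, bottles or filters.
2. Collect fresh sap with thoroughly rinsed, sterile equipment.
3. Inoculate suspect sap, fresh sap and rich medium from one washed culture. Count colonies at the start, after one hour and after 24 hours.
4. Repeat the biofilm assay with matched blanks once you have sap in which the cells survive.

Record the present run as a survival failure in this batch. It gives no measure of how well living cells attach.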